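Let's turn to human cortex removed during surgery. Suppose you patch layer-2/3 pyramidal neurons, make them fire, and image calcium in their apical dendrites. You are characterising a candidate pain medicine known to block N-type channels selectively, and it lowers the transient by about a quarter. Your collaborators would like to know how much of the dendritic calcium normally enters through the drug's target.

You'll be tempted to answer a quarter, but that assumes the other channels experienced the same spike. In mouse layer-5 proximal dendrites, N-type calcium can open BK potassium channels, which help end the spike. Block that calcium, and the spike widens enough to raise total entry. Certain T-type blockers shrink the spike instead. So the error can run either way. Labs report mixed results, and human evidence is very thin, which means you have to look for yourself.

Image a voltage dye at the same dendritic spot, at 20 kHz, with the same drug delivery, in eight to ten cells. Compare heights first. Then line up the peaks, subtract control from drug, and see whether the difference exceeds prestimulus noise.

If nothing changes, your quarter stands. If the spike widens within half a millisecond of its peak, give 1 μM iberiotoxin to block BK, then add your compound. One minus the ratio of calcium with both drugs to calcium with iberiotoxin alone estimates the share during that broader spike. If the spike shrinks, the share remains unresolved, and you should try a chemically unrelated blocker.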